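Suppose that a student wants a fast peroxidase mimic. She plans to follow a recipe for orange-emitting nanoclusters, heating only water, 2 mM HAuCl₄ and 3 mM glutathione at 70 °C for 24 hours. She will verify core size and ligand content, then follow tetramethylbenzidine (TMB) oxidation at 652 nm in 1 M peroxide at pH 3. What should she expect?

Neither her recipe nor her quality checks were chosen for the function she wants. When that happens, a material can meet every specification and still perform poorly, because growth conditions may affect features that the checks never measure.

Her unbuffered mixture will grow at about pH 2. She should expect clusters with ordinary dimensions and ligand content, but only about a thirtieth of the attainable rate. Reassured by the characterization, she might take that rate as the material's limit.

Growth at pH 10 supplies the missing activity. This is an empirical finding with limited replication, possibly reflecting altered ligand bonding. For 20 mL, she should mix 14.72 mL water, 2.00 mL of 20 mM HAuCl₄ and 3.00 mL of 20 mM glutathione, then add 280 µL of 1 M NaOH. After confirming pH 10, she can heat as planned, purify, and measure initial slopes in the same acidic assay.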